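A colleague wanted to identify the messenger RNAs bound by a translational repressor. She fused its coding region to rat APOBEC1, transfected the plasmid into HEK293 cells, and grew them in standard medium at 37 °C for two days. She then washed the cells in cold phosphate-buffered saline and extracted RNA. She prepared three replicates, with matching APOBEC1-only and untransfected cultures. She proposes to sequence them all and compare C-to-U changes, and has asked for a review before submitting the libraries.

She should sequence the libraries and analyse them as proposed. Her culture conditions and harvest need no change.

Salt and cold become a concern when purified rat APOBEC1 fusion is added to RNA or fixed material. There, editing can drop below Sanger detection at about 75 mM NaCl or at 25 °C, so the reaction is run near 20 mM NaCl at 37 °C. Reports on that sensitivity are mixed, and anyone using purified protein should check it with a salt series.

Her fusion, however, was made inside living cells, where APOBEC1 fusions do edit at normal intracellular salt. The cold saline wash came after the editing period and cannot undo changes already made. Diluting the medium would merely stress the cells.

She should align the reads, measure the edited fraction at well-covered cytosines, and exclude variants present in untransfected cells. She should then retain sites that recur across replicates and exceed the APOBEC1-only background, allowing for differences in expression of the two constructs. Enrichment of known targets would support the resulting list.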